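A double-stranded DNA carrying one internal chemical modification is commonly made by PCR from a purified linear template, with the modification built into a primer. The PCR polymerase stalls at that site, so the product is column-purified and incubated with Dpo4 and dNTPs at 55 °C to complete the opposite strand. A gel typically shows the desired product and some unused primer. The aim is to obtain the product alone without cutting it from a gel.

Column-purify immediately after the 55 °C incubation, and only then digest the primers with Exonuclease I. This order follows from what the tube contains.

PCR leaves unused primers, and some pass through the first column. The fill-in supplies polymerase and dNTPs. Short matches between primers are unstable at 55 °C, but can hold at the digestion temperature of 37 °C, where Dpo4 still works. Each primer therefore has two possible fates, digestion or extension into a dimer. Since Exonuclease I attacks only single strands, every completed dimer survives, and nothing guarantees that digestion will be faster.

Extension requires primers, polymerase and dNTPs together. Removing the last two prevents it even if primers carry through again. By the same logic, direct digestion is acceptable when sensitive denaturing PAGE detects no primers.

Bring the eluate to 1X ThermoPol buffer and add 0.5 µl of Thermolabile Exonuclease I per 100 µl. Incubate for 4 minutes at 37 °C, inactivate for 1 minute at 80 °C, and column-purify. The supporting evidence is only qualitative, so check for new short bands on native and denaturing gels.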